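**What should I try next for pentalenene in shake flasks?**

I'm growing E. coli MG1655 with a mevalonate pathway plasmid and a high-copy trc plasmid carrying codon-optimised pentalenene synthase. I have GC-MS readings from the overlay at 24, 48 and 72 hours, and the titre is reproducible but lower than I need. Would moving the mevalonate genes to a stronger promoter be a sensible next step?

Your overlay collects only the farnesyl diphosphate that the synthase manages to convert, and any backlog inhibits mevalonate kinase. Even an optimised gene on a high-copy trc plasmid can yield too little enzyme, so strengthening supply may get you nowhere.

Give the stronger promoter to the synthase. Use T7 on a ColE1-type plasmid, move into MG1655(DE3) for the polymerase, and run the pathway from lacUV5 on p15A. Roughly threefold more product is plausible. Gains vary between enzymes, so verify yours against trc in that same host.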